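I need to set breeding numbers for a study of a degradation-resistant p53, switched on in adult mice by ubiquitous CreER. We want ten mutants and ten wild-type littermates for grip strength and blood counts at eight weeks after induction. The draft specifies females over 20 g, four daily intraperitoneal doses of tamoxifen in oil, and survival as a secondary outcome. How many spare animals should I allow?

I could borrow the attrition rate from our other lines, but this allele may change how the mice withstand induction itself. When a genotype magnifies responses to injury, a procedure's safety record in ordinary animals says little, and losses can fall wholly on one arm.

Here p53 would be building up while the injections disturb the gut. If many mutants reached endpoints that week, I'd record the allele as lethal, and my eight-week data might come from the least recombined survivors. Breeding extras would fill the groups and preserve both errors.

I only suspect this for our line. My grounds are that E3-dead MDM2 mice, which also fail to clear p53, can develop severe intestinal injury with intraperitoneal tamoxifen, probably from the local insult. They tolerate identical subcutaneous doses, which switch the allele to a similar extent.

The number of spares therefore has to wait for a route pilot. I'll request three or four mice per genotype, route and sampling day, with Cre-positive wild types as controls, and give 3 mg followed by three daily doses of 2 mg. I'll weigh them daily and compare gut sections and recombination on days 5 and 10. If subcutaneous dosing protects mutants at equal switching, I'll amend the draft and budget spares for that route, with a margin for later losses.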